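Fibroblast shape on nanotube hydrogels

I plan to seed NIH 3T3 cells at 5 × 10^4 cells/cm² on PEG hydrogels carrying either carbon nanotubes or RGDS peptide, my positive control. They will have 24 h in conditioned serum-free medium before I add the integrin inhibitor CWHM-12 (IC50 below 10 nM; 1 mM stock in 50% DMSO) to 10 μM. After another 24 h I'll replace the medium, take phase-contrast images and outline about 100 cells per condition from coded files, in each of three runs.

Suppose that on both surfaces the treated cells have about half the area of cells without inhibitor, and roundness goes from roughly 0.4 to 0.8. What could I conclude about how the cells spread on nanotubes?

If this experiment gave a wrong answer, the likeliest route would be rounding unrelated to integrins. The RGDS control could not reveal that, because solvent stress or toxicity would round cells on both surfaces.

The hundredfold dilution, however, leaves 0.5% DMSO, which 3T3 cells generally tolerate for a day. Even without serum, it is unlikely to halve their area. The inhibitor dose exceeds a thousand times its IC50, but displacing established, multivalent adhesions usually takes far more compound than blocking purified receptors. Thus 10 μM is reasonable, and rounding is the expected on-target response. Matching DMSO in the untreated wells and checking for respreading after washout would address the small remaining doubt.

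The interpretation could also go too far by assuming that integrins bind carbon directly. Nanotubes readily adsorb proteins, and both the conditioned medium and the cells supply ligands such as fibronectin.

The supported conclusion is that cells on nanotubes depend on RGD-binding integrins to stay spread, as they do on RGDS, most probably through adsorbed or secreted matrix proteins. The result does not identify the particular integrin or ligand, and because treatment begins at 24 h, it concerns the maintenance of spreading rather than initial attachment.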